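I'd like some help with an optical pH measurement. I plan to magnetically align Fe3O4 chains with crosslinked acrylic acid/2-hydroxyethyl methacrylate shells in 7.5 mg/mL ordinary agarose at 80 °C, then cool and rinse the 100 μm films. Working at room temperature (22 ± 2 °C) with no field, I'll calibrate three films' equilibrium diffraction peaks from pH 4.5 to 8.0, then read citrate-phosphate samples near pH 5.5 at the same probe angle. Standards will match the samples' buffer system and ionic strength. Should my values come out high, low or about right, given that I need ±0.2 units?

I start by asking what differs between your standards and samples apart from pH. The films, buffer system, ionic strength and probe angle are the same, and both readings are at equilibrium. Any lasting effect of casting at 80 °C, or of the agarose restraining the chains, is already present during calibration. Those effects should cancel, provided each film is read against its own curve.

Temperature need not cancel, since calibration and measurement could be as much as 4 °C apart. However, set agarose stays firm until far above room temperature, and these shells have no sharp thermal transition expected near 22 °C. Carboxylic acid ionization and citrate-phosphate pH also change very little over a few degrees. To matter, temperature would have to mimic 0.2 pH units in the region where the acrylic acid is actively titrating and the response should be steep. My rough estimate is a few hundredths of a unit, well inside your tolerance.

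I also wonder about citrate, which can bind iron and might slowly alter the cores between calibration and reading. But attack on polymer-coated magnetite at this pH and temperature should be slow over a measurement session, and the spacing is governed mainly by the crosslinked shells. I would not expect a meaningful shift, although I would store the films out of citrate. Differences in salt screening, ordinarily the larger worry for such a gel, are dealt with by your matched ionic strength.

I expect your values to come out about right, with no systematic high or low bias, and ±0.2 units near pH 5.5 is a realistic target. Space the standards closely between about pH 5 and 6, and interpolate along the measured curve, since the full range is unlikely to be linear. Rereading a pH 5.5 standard at the end will show any drift.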